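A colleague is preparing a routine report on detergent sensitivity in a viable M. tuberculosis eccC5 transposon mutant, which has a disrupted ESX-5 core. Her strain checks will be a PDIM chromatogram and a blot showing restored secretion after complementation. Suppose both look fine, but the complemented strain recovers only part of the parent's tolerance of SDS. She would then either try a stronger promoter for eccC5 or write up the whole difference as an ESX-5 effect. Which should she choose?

Neither choice is justified yet, because both assume that the mutant differs from its parent only at eccC5. The chromatogram cannot establish that. ESX-5 core mutants that make PDIM can be hypersensitive to ampicillin plus clavulanic acid even when complemented. How often this happens is unknown, since the few observations come from CDC1551 transposon mutants.

She should test the immediate parent, mutant and complemented strain side by side. Each is grown to an OD600 of 1.0 and spotted in 5 µl volumes at full, one-tenth and one-hundredth strength. She needs three 7H10 plates containing both drugs at 30 µg/ml each and three without, with a known leaky strain included to show that the drugs work.

If complementation gives parental drug tolerance, she can pursue the partial SDS rescue in the ordinary way, including checking expression. If hypersensitivity remains despite restored secretion, she has a background defect, conceivably a permeable outer membrane. She should then sequence or remake the mutant, and ascribe to eccC5 only the share of SDS tolerance that complementation brings back.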